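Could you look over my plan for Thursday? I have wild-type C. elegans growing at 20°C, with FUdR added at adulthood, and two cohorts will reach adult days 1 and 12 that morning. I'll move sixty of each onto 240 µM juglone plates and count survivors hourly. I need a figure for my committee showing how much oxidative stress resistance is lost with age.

Your figure could wrongly suggest that aging only makes worms tougher. Juglone resistance can peak near day 3 and then fall, with day 1 worms dying even sooner than day 12 worms. Greater uptake in the youngest might contribute, but that is untested, and defenses may really strengthen early on.

Stagger cohorts so that days 1, 3, 5, 8 and 12 share one fresh plate batch, and measure loss from the observed peak. Cross-check with paraquat and heat. Labs disagree about the early rise, so use Thursday to pilot your dose and staging.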